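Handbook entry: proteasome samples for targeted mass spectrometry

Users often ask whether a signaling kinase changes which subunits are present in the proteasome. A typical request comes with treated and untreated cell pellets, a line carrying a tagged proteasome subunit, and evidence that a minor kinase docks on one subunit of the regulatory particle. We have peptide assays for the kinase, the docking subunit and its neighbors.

The customary workflow purifies the tagged proteasome and compares peptide intensities, but this mixes the few kinase-bound particles with a vast excess of others. At 1% occupancy, losing a subunit from half the bound particles shifts its signal by about 0.5%, well within ordinary measurement scatter.

1. Purify through the kinase, using a reagent that captures active and inactive forms. This choice matters most because it removes the unbound excess.
2. Pilot the purification with milligrams of protein. Yields will be small, and a brief or detergent-sensitive interaction may be lost entirely.
3. Measure inputs and an IgG purification, because abundance changes and bead background can distort weak signals.
4. Calculate neighbor/docking subunit and docking subunit/kinase, using the same peptides throughout. A drop in the first alone indicates different composition. A drop in the second alone indicates less binding.
5. Repeat with a kinase inhibitor to learn whether the shift requires catalysis. Preferential binding to incomplete particles can also lower the ratio.
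6. Process the tagged proteasome too if material permits, since it will reveal altered particles that accumulate after the kinase leaves.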